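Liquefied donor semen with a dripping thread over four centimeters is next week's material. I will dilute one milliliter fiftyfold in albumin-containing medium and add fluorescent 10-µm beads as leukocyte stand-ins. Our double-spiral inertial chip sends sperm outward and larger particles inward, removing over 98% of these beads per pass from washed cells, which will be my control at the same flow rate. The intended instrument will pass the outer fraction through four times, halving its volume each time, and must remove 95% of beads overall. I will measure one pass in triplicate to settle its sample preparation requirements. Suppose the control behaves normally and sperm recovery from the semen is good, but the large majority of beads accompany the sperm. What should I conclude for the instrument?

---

A thread longer than four centimeters indicates elastic material that has survived liquefaction. Fiftyfold dilution brings viscosity close to that of the medium, but small amounts of long macromolecules or gel strands can still shift focusing positions in a fast flow. That could send beads outward with the sperm. A faulty chip or wrong flow setting is unlikely given the normal control, which also argues against beads simply sticking to sperm. Good sperm recovery offers little reassurance, since it would occur even if everything moved outward.

The tempting inference is that the instrument needs a washing step. If 80 percent of beads remain after each pass, four passes leave 41 percent, far above the permitted 5 percent. However, that calculation assumes that the fluid stays unchanged. Triplicate first passes establish repeatability without testing this assumption.

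Halving the volume does not itself lower the concentration of dissolved material, so that alone would not rescue separation. Pumping through tubing and narrow channels does, however, shear and stretch the sample, which can break up weak protein and mucus networks. Forcing viscous semen through a needle reduces its threading for the same reason. Once dispersed at this dilution, the network is unlikely to rebuild quickly. The first pass may therefore separate badly while conditioning the fluid for the next three.

Only partial recovery is needed. With 80 percent left after the first pass, the remaining passes must each remove just over 60 percent to meet the target, well below the control's 98 percent. Even one pass at control performance would suffice. Such improvement is quite plausible, though not assured, because dissolved polymers or strands attached to beads could persist.

The result would show poor first-pass separation, and treating it as instrument failure risks adding needless preparation. Run the same diluted, unwashed semen through all four passes with the intended pump and volume reductions, counting beads and sperm after each. Require pretreatment only if cumulative bead removal misses 95 percent.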